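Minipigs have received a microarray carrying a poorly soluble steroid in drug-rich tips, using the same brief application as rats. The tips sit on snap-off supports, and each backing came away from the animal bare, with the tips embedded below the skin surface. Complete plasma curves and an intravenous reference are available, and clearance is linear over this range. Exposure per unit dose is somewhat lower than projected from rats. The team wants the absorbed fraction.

A hasty verdict would blame the lower exposure on early removal and wrongly call for days of wear. That explanation applies when poorly soluble, drug-rich tips must hydrate before leaving their backing, which can take days in living minipig skin. These tips snapped off and stayed embedded, so their subsequent dissolution does not require the backing to remain. The standard calculation applies.

At any moment, drug is eliminated at a rate equal to clearance, CL, multiplied by plasma concentration. Over the complete curve, everything absorbed is eliminated. The absorbed amount is therefore CL × patch AUC, where AUC is the area under the concentration curve.

An intravenous dose enters the circulation in full, so CL = intravenous dose / intravenous AUC. Substituting and dividing by the load gives F = (patch AUC / loaded dose) / (intravenous AUC / intravenous dose).

Compute this for each animal, using consistent dose units, and report the mean and spread. It measures systemic absorption, which can be less than the amount embedded. Keep the existing application time.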